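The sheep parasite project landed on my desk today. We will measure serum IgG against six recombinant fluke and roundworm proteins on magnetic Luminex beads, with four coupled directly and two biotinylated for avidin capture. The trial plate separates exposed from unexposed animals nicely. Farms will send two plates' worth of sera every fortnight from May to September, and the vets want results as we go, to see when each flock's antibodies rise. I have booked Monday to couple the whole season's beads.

A bead's signal reflects the condition of its antigen as well as the antibody in the serum. After weeks in the fridge, fragile proteins can read higher or lower, and my two biotinylated ones are the likeliest to shift. An upward creep would look just like exposure on pasture, and one correction per plate couldn't handle antigens moving in opposite directions. Since coupled beads can survive being frozen once, Monday has to end with single-use tubes at −80°C.

After loading and blocking, I'll take each region up in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, without glycerol. Then I'll count and dispense. At 500 beads a well, which should let me read at least 30, two plates with a quarter extra come to 192 × 500 × 1.25 = 120,000 per tube. I want a tube of each region for every run, plus several spares. They go straight into a lightproof freezer box, apart from one set for the fridge.

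On Tuesday, at 24 hours, I'll thaw a set and run it beside the fridge set on a triplicate dilution series of pooled sheep serum reactive to all six proteins. I'm looking for superimposed curves and a between-condition CV (100 × SD / mean) generally under 10%, close to my replicate scatter. Support for freezing is short-term and comes from viral antigens, so I can't skip this for worm proteins. Whatever fails, I'll couple fresh in small amounts.

On assay days I'll thaw, resuspend and pool one set. Leftovers won't be refrozen, as repeat cycles are untested. Every plate gets freshly thawed control serum, and I'll plot each antigen at a dilution in its linear range, following up both gains and losses.

September falls within the six-month allowance, though that is only one lab's rule of thumb. If I need another batch, I'll run old and new together first.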